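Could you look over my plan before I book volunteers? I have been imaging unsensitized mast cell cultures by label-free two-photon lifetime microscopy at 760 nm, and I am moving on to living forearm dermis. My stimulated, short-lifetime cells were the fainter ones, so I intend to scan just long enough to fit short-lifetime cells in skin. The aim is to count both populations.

Base the scan on the long-lifetime cells instead. In living dermis your culture ranking flips, and short-lifetime cells are a little over two and a half times brighter. An exposure barely adequate for them will lose members of the other population.

Run a pilot near capillary loops, 80–120 µm down. Look for granular cells about 10 µm wide, deliberately including faint ones in collagen gaps. Fit two exponentials, calculate τm = (a1τ1 + a2τ2)/(a1 + a2), and provisionally separate cells above 1,000 ps from those below 800 ps.

Compare their binned counts at matched depths and constant, safe power. Then multiply the pilot time by the photons your fit requires, divided by the photons the dim cells gave. Expect nearly triple the exposure you were planning, and choose a threshold that retains those cells.

Finally, repeat some fields with longer scans and a lower threshold. If the long-lifetime fraction grows, adopt the more sensitive settings. Evidence across instruments is lacking, so trust your own ratio, and avoid equating lifetime with activation.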